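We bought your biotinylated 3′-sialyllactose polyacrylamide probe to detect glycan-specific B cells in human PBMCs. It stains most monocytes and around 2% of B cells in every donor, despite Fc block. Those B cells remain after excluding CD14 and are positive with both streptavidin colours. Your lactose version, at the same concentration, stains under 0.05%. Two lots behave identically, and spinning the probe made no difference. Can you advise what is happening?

The likeliest explanation is that the probe is binding sialic acid receptors, particularly Siglecs. Monocytes carry several, including CD33 and Siglec-9, and Fc block does not cover them. On B cells, I would try blocking Siglec-9 first, since it recognises your probe's α2,3 linkage. Siglec-10 is another candidate, whereas CD22 strongly prefers α2,6 linkages. Your lactose control points to sialic acid dependence, and dual staining excludes fluorochrome binders but not lectins.

Polyreactive, low-affinity IgM binding the multivalent probe could also contribute. Either way, 2% in every donor is far too high to accept as specific B cells.

For your next run, add unlabelled anti-Siglec-9 (such as R&D Systems MAB1139) at 10 µg/mL for about 20 minutes on ice, then add the probe without washing. This can reduce B cell background with α2,3-sialylated group B Streptococcus capsules, but may not carry over to your probe, so compare blocked and unblocked aliquots, using monocytes to follow myeloid Siglec blockade. If it does little, try antibodies against the other candidates.

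To separate lectin from BCR binding, preincubate cells with polyclonal anti-human Ig light chain antibodies, covering kappa and lambda, for 30 minutes at 37°C to block and internalise the BCR. Confirm that surface Ig has fallen, then stain on ice. Unchanged binding points to a lectin, while loss implicates the BCR. In parallel, treat cells with sialidase and wash thoroughly before staining. This unmasks Siglecs, so brighter staining supports that explanation. Competition with free sialyllactose will not distinguish them, because it can inhibit both.

Titrate the probe down in threefold steps, stain at 4°C, and exclude dead cells, CD3, CD14, CD16 and CD56. Include IgD, CD27 and a BCR marker such as CD79b, added after the probe. Binding that scales with BCR level is encouraging, and switched memory cells should have less polyreactive IgM background.

If background persists, add a differently labelled sialylated decoy, such as 6′-sialyllactose on the same backbone, and exclude cells binding both, accepting some loss of cross-reactive cells. This decoy may miss Siglecs that prefer α2,3 linkages. Load each probe onto its streptavidin separately and quench with free biotin before mixing. Ultimately, sort the remaining cells and test their cultured or recombinant antibodies against both sialyllactose and lactose. True binders may be very rare because this is a self glycan.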